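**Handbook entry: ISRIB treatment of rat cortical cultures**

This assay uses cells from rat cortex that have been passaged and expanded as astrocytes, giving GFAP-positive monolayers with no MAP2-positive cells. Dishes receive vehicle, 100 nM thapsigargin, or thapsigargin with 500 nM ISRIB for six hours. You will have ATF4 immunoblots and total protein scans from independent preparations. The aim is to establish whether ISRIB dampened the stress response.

An ATF4 band reflects whichever cells were lysed, and cortical cell types can respond differently to ISRIB. Neurons may retain ATF4 even as translation partly recovers, whereas non-neuronal cells lose it. That distinction rests on limited evidence and varies among labs, so check both outputs whenever neurons are present. These monolayers contain none, so read the blot normally.

1. Subtract background from unsaturated bands and normalize to total protein, because uneven loading can mimic a drug effect.
2. Confirm induction by thapsigargin, because a small difference from vehicle makes the next calculation unstable.
3. Divide the decrease caused by ISRIB (thapsigargin minus combined treatment) by the induction (thapsigargin minus vehicle). This gives the share of the response that was reversed.
4. Calculate that share for each preparation, because dishes from one preparation are not independent.
5. Report consistent, substantial reversal as ISRIB activity. If ATF4 stays high, check the dosing and test the stock in HEK293 cells, since neurons cannot account for the remaining band.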